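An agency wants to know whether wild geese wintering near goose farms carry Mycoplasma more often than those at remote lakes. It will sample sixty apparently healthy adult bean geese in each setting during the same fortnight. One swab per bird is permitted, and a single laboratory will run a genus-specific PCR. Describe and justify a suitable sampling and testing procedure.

Differences in species, age or season would be the obvious concern, but the design matches all three.

The open decision is which part of each animal to examine. Treating two groups identically does not rescue a sample taken away from the organism's habitat. Both rates are pushed towards zero, and a real difference between them disappears into the chance variation of a few positives.

In this case the habitat is the cloaca and reproductive tract, a fact about goose mycoplasmas that could not be guessed from their airway-dwelling relatives in chickens. Throat swabs would yield perhaps two or three positives per group. The agency might then decide that wild geese seldom carry Mycoplasma, wherever they winter, and would have learned almost nothing about farms.

Both groups should therefore be swabbed at the cloaca. Cloacal carriage is not peculiar to farmed or diseased geese, and roughly three quarters of healthy wild birds may be positive, although this rests on little evidence and may vary between populations. Positives at the remote lakes should accordingly cause no surprise, and DNA found near farms does not by itself demonstrate transmission.

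Handlers should insert a sterile synthetic swab about 1–2 cm into the vent and rotate it against the lining. Swabs are kept cool in PCR-compatible preservative and frozen that day at −20 °C or below. The laboratory should run its genus assay with an internal amplification control, since faecal material can suppress the reaction, and compare the proportion of cloacal swabs positive in each setting.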